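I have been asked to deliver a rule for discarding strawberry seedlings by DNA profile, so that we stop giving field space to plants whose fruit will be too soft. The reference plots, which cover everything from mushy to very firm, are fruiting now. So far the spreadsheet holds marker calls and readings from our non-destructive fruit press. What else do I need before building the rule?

Strawberry skin and flesh are under partly different genetic control, and a whole-berry reading can miss much of that signal. My culling rule would inherit the loss. I will have trained assessors give each berry two nine-point scores after pressing, rubbing for skin and squeezing for flesh, and I will adjust both for assessor and picking date. The case for this is still thin, so I will compare heritability and cross-validated genomic prediction in our plots. Unless the press matches the scores on both, the two scores drive the culling.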